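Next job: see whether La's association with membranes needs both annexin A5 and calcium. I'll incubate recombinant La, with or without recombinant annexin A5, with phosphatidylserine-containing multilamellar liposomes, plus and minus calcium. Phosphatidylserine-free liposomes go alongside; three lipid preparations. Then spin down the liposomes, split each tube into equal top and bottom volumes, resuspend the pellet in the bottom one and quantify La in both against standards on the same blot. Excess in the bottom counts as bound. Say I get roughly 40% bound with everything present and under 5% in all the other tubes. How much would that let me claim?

Suppose you got that pattern and the conclusion later proved wrong. The step I'd go back to is the spin, because your blot follows La without showing where the lipid went. La might bind phosphatidylserine on its own, with annexin A5 and calcium merely aggregating the liposomes so that they sediment. Every negative control would still look clean.

For that to turn 40% into under 5%, though, lipid recovery would have to differ at least eightfold, with almost all the liposomes staying suspended in the controls. That could happen with small unilamellar vesicles, but multilamellar ones pellet readily without protein under a normal spin. Your tube with calcium but no annexin also covers aggregation by calcium itself. Modest recovery differences could shift the percentage, but are very unlikely to create this contrast, and similar visible pellets would be enough to reassure me.

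The other route is that La and annexin precipitate together in calcium and reach the bottom without binding a membrane. Your phosphatidylserine-free tube contains both proteins and calcium, however, so it would show that too. Under 5% there effectively dismisses it. Free La trapped in the bottom volume is already handled by subtracting the equal top volume.

So you could claim that recombinant La associates with these liposomes in a way that depends on annexin A5, calcium and phosphatidylserine together, at the concentrations tested. The natural model is that calcium-bound annexin A5 docks on phosphatidylserine and recruits La. Describe the other conditions as showing little or no detectable binding, and give the calcium concentration and lipid composition alongside the 40%. The result wouldn't by itself prove direct contact between the proteins, show whether calcium is needed beyond anchoring annexin, or establish that cells hold La this way. For the question in a purified system, I'd run it as planned.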